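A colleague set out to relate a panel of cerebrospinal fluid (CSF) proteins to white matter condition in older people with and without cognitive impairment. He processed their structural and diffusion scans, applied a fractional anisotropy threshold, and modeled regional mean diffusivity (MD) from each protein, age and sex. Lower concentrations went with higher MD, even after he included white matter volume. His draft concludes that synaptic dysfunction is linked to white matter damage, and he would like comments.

The draft needs one more covariate before it can support that conclusion: ventricular volume, corrected for head size. Large ventricles may lower protein concentrations by dilution. They may also put more CSF into voxels counted as white matter, and since CSF diffusivity is about four times that of the tissue, a little is enough to raise MD. Together, these effects would produce the pattern he describes. Mildly contaminated voxels can pass his threshold, and white matter volume is no substitute for measuring the ventricles.

I recommend the following revision.

1. Obtain total ventricular and intracranial volumes from each structural scan.
2. Regress the first on the second and keep the standardized residual as V. Look at whether V goes with lower concentrations and higher regional MD.
3. Run the existing model, then run it again with V on exactly the same people. Do this for every protein and region, because a reassuring answer for one does not clear the others. This comparison matters most.
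4. Present both protein coefficients with confidence intervals, together with the fraction lost, 1 − (coefficient with V / coefficient without V). A p-value crossing the significance line may mean only that precision has fallen.
5. Repeat the comparison in cognitively unimpaired participants to see which findings depend on the impaired group.

Wherever the coefficient stays about the same, he can report an association independent of ventricular size. Wherever much of it disappears, he should write that it cannot be distinguished from ventricular enlargement. Calling it an artifact would go too far, because real neurodegeneration enlarges ventricles too. If the volumes cannot be obtained, he should list dilution and partial volume as untested explanations.

Support for this check is limited, and the mechanism remains unsettled. He could probe contamination with eroded masks or, given multi-shell data, free-water modeling, and probe dilution by normalizing to a reference protein.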